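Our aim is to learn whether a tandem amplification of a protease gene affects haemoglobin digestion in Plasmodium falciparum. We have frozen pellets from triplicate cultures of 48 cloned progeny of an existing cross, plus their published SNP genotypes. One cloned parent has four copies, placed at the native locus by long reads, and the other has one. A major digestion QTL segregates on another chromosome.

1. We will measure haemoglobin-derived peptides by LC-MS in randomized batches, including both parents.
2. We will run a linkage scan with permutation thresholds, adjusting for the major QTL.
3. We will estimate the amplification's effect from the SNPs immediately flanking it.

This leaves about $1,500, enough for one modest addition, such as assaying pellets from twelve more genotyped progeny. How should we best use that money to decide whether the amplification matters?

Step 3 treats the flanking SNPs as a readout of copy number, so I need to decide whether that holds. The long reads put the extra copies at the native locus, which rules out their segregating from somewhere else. But does an array in the right place stay the same size? Tandem repeats can expand or collapse by unequal recombination while their flanking SNPs remain unchanged. Even the cloned parent could have become a mixture of array sizes as it grew, and the progeny have since been through meiosis and separate cultures. Some that I would score as having four copies might carry one or two, which could hide a real dosage effect.

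Twelve more progeny would shrink the standard error by only about a tenth, and their dosage would be equally uncertain. I would spend the money on copy number qPCR for all 48, against a single-copy reference gene and calibrated to the single-copy parent. The DNA should come from portions of the pellets used for LC-MS, since another passage could differ. I would then relate peptide levels to measured copies within each genotype at the major QTL. If the counts follow the flanks, step 3 stands. If they vary among clones with the same flanks, those clones will help separate dosage from linked variants.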